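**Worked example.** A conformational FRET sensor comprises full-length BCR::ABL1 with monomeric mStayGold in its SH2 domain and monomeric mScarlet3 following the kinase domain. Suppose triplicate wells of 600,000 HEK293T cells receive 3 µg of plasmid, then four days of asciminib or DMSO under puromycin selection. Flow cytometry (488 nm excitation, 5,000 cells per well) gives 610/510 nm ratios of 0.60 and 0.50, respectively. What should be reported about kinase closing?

Excitation at 488 nm mainly drives mStayGold, so more 610 nm emission relative to 510 nm indicates more transfer to mScarlet3. The change is (0.60 − 0.50)/0.50 = 20%.

Could that transfer be between neighbouring sensors? FRET requires separations below about 10 nm. Even at a generous concentration of 10 µM, dispersed molecules are roughly 50 nm apart, so chance encounters contribute little, and the monomeric fluorescent proteins will not pull them together. BCR::ABL1 does oligomerise through its N-terminal coiled coil, but that lies many hundreds of residues from the fluorophores and operates in both treatments. To explain the increase, asciminib would have to bring the tags on different chains closer, whereas its established action is within one chain. It binds the myristoyl pocket and favours docking of SH2 against the kinase C-lobe, which are just the regions carrying the tags. Transfer between neighbours may therefore add some baseline signal, but is an unlikely source of the rise.

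The ratio also includes donor bleed-through and direct acceptor excitation, so it is a relative measure and does not give the fraction of molecules closed.

**Report that asciminib raised the FRET ratio from 0.50 to 0.60, a 20% increase over DMSO, consistent with a shift towards the closed, autoinhibited kinase conformation.** Give the spread across the three wells with each mean.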